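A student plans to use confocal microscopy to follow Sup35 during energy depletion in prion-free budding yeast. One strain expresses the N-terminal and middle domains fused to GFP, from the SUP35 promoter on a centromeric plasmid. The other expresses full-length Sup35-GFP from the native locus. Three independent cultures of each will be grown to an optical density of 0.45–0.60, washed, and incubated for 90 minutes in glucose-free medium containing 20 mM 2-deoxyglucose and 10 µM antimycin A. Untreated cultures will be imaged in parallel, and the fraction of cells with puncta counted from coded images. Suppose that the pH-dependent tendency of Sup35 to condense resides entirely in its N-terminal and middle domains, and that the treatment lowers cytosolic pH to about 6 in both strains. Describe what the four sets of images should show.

Without glucose, 2-deoxyglucose and antimycin A block glycolysis and respiration. ATP falls, proton export fails and the cytosol acidifies. Both constructs contain the N-terminal and middle domains, so both carry everything needed to respond by condensing.

Condensation also depends on concentration, so could the plasmid-borne fragment behave differently merely because of its abundance? To remain diffuse, it would have to fall below its condensation threshold. With the SUP35 promoter and roughly one to a few plasmid copies per cell, it should be broadly near native levels, making this unlikely. Modest differences could alter the brightness or number of puncta, but should not change which conditions produce them.

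Both untreated sets should therefore show diffuse cytoplasmic fluorescence with few or no puncta, since the cells are prion-free and near neutral pH. Both energy-depleted sets should show a marked rise in the fraction of cells with puncta, though not necessarily to identical values. The fragment should condense as the full-length protein does, without needing its own C-terminal domain.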